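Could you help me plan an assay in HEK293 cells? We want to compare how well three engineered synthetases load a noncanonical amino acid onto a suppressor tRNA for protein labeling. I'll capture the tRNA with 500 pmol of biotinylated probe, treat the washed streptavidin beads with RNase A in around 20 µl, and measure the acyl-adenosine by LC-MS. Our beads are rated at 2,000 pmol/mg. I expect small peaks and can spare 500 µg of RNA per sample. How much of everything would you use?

Start with just over 0.25 mg of beads, since 500 pmol divided by 2,000 pmol/mg is the mass that covers your probe. Resist adding a large surplus for the sake of those small peaks. With *E. coli* tRNA-Phe on one magnetic bead type, doubling an adequate mass in this digest volume removes roughly three fifths of the signal. Whether your suppressor tRNA and beads share that behavior is open, so settle it first.

1. Make one RNA pool and capture equal portions, in replicate, with the starting mass and with double that mass.
2. Digest, remove the beads, note the liquid volume, and add internal standard to a fixed aliquot. That standard won't compensate for anything lost on the beads.
3. Calculate (2′ area + 3′ area) ÷ standard area × total volume ÷ aliquot volume, and keep the mass with the larger value.

For sensitivity, use your full 500 µg of RNA. In the bacterial assay, that gives about 75% more than 250 µg does. Run all three synthetases at that input and your chosen bead mass, so that neither amount can distort the ranking.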